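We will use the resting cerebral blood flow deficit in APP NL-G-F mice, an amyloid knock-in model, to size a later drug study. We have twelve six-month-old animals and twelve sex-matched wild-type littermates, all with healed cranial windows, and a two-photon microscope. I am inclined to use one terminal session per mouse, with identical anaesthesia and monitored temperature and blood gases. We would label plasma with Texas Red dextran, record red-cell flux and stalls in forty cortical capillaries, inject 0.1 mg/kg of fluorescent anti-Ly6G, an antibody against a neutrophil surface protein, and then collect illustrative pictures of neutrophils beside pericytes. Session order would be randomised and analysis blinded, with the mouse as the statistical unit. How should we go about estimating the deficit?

Anti-Ly6G deserves the first look, because it can do more than label neutrophils. At higher doses it can release capillary stalls and deplete the cells, and even 0.1 mg/kg might disturb adhesion somewhat, though results at that dose differ between labs. Since one plugged segment affects flow in its neighbours, a small effect could shrink the deficit. However, you inject it after recording flux and stalls, and the session is terminal. It therefore cannot reach any measurement in your estimate, and the later pictures are only illustrative.

Anaesthesia is present during recording, and identical dosing need not affect both genotypes identically. The main routes to a spurious difference are unequal cooling and carbon dioxide retention, both of which you monitor. What remains is part of the deficit under that anaesthetic, which is the relevant quantity for a drug study using the same preparation. Healed windows and tracer doses of dextran may also perturb flow slightly, but both groups share them, and neither gives a good reason to expect substantial bias.

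Sampling sets the precision. If flux varies between capillaries by 50 percent of its mean, forty vessels give a standard error near 8 percent per mouse, somewhat more if neighbours are correlated. With twelve mice per group, the 95 percent interval on the difference will extend about 0.85 between-mouse standard deviations either way, which is useful for planning. Stalls are rarer events. At a prevalence of 1 percent, a snapshot of 480 capillaries would contain only about five, so flux will carry most of the information.

Run the sessions as you propose, which I am fairly confident will give a sound estimate. Average red-cell flux within each mouse, counting stalled vessels as zero, and report the genotype difference with its confidence interval, in absolute terms and as a percentage of wild type. Treat stalls as a secondary outcome. Then size the drug study from the between-mouse variance and the fraction of the deficit you hope to reverse, allowing for the width of that interval.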